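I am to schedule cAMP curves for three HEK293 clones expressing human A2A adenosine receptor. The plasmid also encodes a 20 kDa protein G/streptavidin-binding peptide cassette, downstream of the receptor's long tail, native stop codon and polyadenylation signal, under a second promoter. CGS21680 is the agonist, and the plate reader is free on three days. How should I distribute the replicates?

A bulky handle listed just after a receptor makes me pause before booking anything. Extra mass tethered near a binding surface can get in the way of partners. Fused to A2A's long tail, this cassette costs about 20-fold in agonist potency without changing antagonist affinity, probably by hindering Gs. A fusion would belong on the short N-terminus, where signalling stays normal even without a signal peptide. Replication would never repair the wrong choice.

But that interference needs a physical attachment. My receptor ends at its own stop codon, and the cassette comes from a separate transcript, so the tail carries nothing. I can keep the ordinary schedule, with no extra constructs. I will run full curves for all three clones on each day, rotate plate positions, and summarise log EC50 across days for each clone.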